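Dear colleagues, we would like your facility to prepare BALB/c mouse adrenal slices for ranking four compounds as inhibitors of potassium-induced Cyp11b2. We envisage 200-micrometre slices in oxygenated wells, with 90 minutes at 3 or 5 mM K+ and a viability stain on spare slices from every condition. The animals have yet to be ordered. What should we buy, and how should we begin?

Cutting damage is the obvious hazard, but your stain will monitor that. Less visible is that a ranking of inhibitors depends on how strongly the untreated preparation responds. Donors that seem interchangeable in life can yield tissues that behave differently once isolated, and as the response shrinks, so do the gaps between good and poor compounds.

For your order, the suspect variable is sex. Perifused C57BL/6 fragments from females roughly double Cyp11b2 mRNA with your potassium step, whereas male fragments show no detectable rise. That difference is unexplained and thinly documented, and may not hold in BALB/c slices. If it does, males could make all four compounds look inactive, and an evenly mixed group could roughly halve the apparent effect.

We recommend eight-week-old females. Begin with about six for a vehicle-only pilot, with female C57BL/6 fragments perifused alongside as a positive control. Feed chow below 0.02% potassium overnight, as the established method does, though it may prove dispensable. Look for a normalized shift of about one cycle between each mouse's stimulated and control glands. If the slices deliver it, order females for the full comparison.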